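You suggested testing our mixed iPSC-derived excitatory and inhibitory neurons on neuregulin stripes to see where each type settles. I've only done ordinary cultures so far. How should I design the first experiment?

Start with one comparison, neuregulin stripes against control stripes, using three coverslips each. I'd expect ErbB4-positive interneurons to favour neuregulin and excitatory neurons to be largely indifferent. Stain an existing culture for ErbB4 first, since expression is most likely in MGE-like cells.

Use a silicone stripe matrix with channels about 50 µm wide, pressed onto dry, poly-ornithine-coated glass. Fill it with neuregulin-1 beta ectodomain, starting around 10 to 25 µg/mL, plus fluorescent BSA as a tracer. Incubate for an hour at 37°C, rinse, remove the matrix and coat everything with laminin at 5 to 10 µg/mL. Controls get BSA and tracer alone. Practise with tracer until the edges are sharp, then confirm neuregulin attachment by antibody staining.

Plate young, still migratory neurons at about 20,000 cells per cm², without Matrigel, which can mask the pattern. Fix sets at four and 48 hours to separate preferential attachment from later movement. Stain for MAP2, GABA and ErbB4, then blindly score the fraction of each type on stripes against the area the stripes cover. Repeat across three differentiations.

If nothing sorts, film them overnight. Cells that barely move need an earlier stage or plating as small aggregates, while motile but indifferent cells call for more neuregulin or an Fc fusion captured on antibody stripes. Try about five times your starting concentration, with matched controls, before calling either type unresponsive, since cells may detect a coating that is too weak to hold them.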